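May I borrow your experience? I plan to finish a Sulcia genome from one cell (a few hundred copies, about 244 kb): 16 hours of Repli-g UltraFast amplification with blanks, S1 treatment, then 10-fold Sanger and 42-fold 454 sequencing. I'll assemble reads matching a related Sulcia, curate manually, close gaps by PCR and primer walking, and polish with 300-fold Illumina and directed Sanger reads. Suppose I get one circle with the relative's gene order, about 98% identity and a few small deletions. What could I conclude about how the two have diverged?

I'll first size the signal: 2% of 244 kb is roughly 4,900 differences, so artefacts would have to number in the hundreds or thousands to alter the picture.

Could amplification supply that many? A few hundred genome copies amount to roughly 0.1 pg, so reaching micrograms means around ten-million-fold amplification, probably plateauing well before 16 hours. Phi29 makes roughly one error per 100,000 to a million bases copied. With hundreds of starting templates, even a first-round error should occupy well under 1% of reads at a typical site, and 300-fold Illumina coverage will outvote it, while also correcting 454 homopolymer errors. Those many templates also even out coverage.

Chimeras are more frequent, perhaps one per 10–20 kb of product before S1 treatment. However, their junctions are scattered, so each false join faces dozens of correct Sanger and 454 reads. They would also tend to disrupt gene order, and could hardly recreate the relative's. A deletion supported by nearly all spanning reads is therefore convincing.

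I also wonder whether selecting reads by similarity could hide novel DNA. At 98% identity, shared sequence will be recruited easily, while a unique insertion would leave a gap that PCR and primer walking must cross. Closure therefore covers that risk for the chromosome, though it says nothing about separate elements.

I would conclude that the two chromosomes really have kept the same organisation, diverging modestly through substitutions and a few small indels, as expected of a stable, highly reduced endosymbiont genome. I would annotate the indels to see whether any genes are lost or disrupted. An outgroup would be needed to distinguish deletions in your lineage from insertions in the other, and a calibration to turn the 2% into a date.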